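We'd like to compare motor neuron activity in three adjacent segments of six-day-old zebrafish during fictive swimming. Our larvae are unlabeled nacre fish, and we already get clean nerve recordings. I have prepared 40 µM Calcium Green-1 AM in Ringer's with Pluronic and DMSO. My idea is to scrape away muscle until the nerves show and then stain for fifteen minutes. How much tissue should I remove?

Remove nothing but the midbody skin, on both sides, under anesthesia. Keep your solution on the intact muscle for one hour, away from light, then rinse well. Uptake probably occurs through motor axons, which scraping could cut, and uncovering the cord could stain interneurons. Fifteen minutes may give dim somata.

Expect most motor neurons in those segments to fill, with few sensory or other cells. That selectivity has only modest support, from a stand-in dye, so confirm it by loading Rhod-2 AM the same way in a motor neuron GFP line.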